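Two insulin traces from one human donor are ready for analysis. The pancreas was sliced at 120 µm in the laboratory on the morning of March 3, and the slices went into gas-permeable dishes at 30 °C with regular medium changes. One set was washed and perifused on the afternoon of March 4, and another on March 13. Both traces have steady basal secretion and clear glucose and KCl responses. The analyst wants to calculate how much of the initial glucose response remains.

A hasty ratio would overstate retention if its denominator came from newly cut or newly shipped slices. Write the initial response as B − d, where B is the recovered response and d the temporary handling deficit. For a later response L, the ratio L/(B − d) exceeds L/B whenever d is positive. These slices, however, spent a full day in oxygenated culture before testing, so the first run already supplies B. Proceed normally: divide each trace by its basal mean, integrate over matching high-glucose windows, and report 100 × L/B percent.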